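The mineral pellet left after soil is separated in a dense sodium solution is soaked with salt. Rinsing it seems good housekeeping, but organic carbon washes out as well, probably because particles disperse and organic matter dissolves. The soil's minerals then appear to store too little carbon. Any cleanup can alter the composition it was meant to reveal.

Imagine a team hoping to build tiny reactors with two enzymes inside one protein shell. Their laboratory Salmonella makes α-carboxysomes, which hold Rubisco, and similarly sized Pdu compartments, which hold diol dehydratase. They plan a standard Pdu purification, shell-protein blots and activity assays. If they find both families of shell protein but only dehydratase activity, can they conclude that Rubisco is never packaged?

They too would be describing the original sample from what survives cleaning, when survival may differ among its parts. Their purified particles resemble the rinsed minerals, and packaged Rubisco the uncounted carbon. The likeness stops short of mechanism, since this loss is unexplained. But the Pdu procedure is known to miss Rubisco that the carboxysome procedure recovers, so the team could set about repairing packaging that already works.

Sharing shell proteins does not make these particles purify together. The team should divide the culture while the cells are intact, follow each established protocol exactly, and test both products for both enzymes. They should expect mixed shells with largely separate cargo. Because either purification might miss particles holding both enzymes, they should also look for those by two-colour imaging of intact cells.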